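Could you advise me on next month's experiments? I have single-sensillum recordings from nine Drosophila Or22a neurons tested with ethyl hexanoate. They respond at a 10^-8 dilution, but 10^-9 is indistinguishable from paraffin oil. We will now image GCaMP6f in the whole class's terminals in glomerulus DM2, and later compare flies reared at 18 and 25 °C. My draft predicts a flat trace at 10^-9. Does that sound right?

I would predict a small signal. DM2 pools dozens of axons on every trial, which can expose extra spikes that nine recordings miss.

Estimate a plausible rate increase, Δr, from your confidence interval and dose-response curve. With N labeled axons and trial-to-trial rate deviation σ, detectability is at best Δr√N/σ. Measure ΔF/F across all of DM2, average repeats per fly, and check against oil and neighboring concentrations.

Collect spike dose-response curves for both rearing temperatures too, because cooler development can raise terminal calcium without detectably changing firing.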